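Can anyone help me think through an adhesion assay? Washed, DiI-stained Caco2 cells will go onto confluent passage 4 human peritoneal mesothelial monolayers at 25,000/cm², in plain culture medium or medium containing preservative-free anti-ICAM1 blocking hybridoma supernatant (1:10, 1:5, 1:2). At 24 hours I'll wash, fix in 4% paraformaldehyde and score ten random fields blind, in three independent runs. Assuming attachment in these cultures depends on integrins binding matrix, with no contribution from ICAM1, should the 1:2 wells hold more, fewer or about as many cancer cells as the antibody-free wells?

If ICAM1 contributes nothing, I need something else in the 1:2 wells to shift attachment. My first thought is that half their medium is spent hybridoma culture fluid, with less glucose and more lactate. But the other half is fresh, the incubator restores much of the pH balance, and the cells would need substantial stress to lose their grip within 24 hours. There is no azide to poison them, and the supernatant is still culture medium, with the calcium and magnesium that integrins need.

Could its protein interfere? I'd expect roughly tens of micrograms of antibody per millilitre at most, which has no reason to mask matrix sites. Any serum carried over adds albumin, fibronectin and vitronectin. That might alter early attachment speed or growth a little, but the mesothelium has already laid down matrix, and 24 hours gives slower cells time to catch up. Antibody bound to ICAM1 should also do little, since Caco2 cells lack the usual leukocyte Fc receptors for bridging, and spent medium is a poor source of active complement.

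Then I check the shared steps. DiI sits in the membrane, and washing removes free dye. Harvesting can trim surface proteins, but they recover within hours. Rinsing removes loose cells equally across conditions, the plastic lies beneath the same monolayer, and paraformaldehyde without detergent preserves DiI. None of these singles out the supernatant wells.

On your assumption, I'd expect the 1:2 wells to hold about as many cancer cells as the antibody-free wells, with no appreciable trend across dilutions.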